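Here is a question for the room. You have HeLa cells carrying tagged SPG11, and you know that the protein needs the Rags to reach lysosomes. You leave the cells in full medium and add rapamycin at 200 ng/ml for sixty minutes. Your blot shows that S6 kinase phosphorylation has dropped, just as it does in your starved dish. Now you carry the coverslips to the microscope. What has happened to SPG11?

Some of you said it rises, as in starvation. Others said nothing changes, because the Rags are upstream. You should actually expect less on lysosomes than in fed cells. Always ask where the kinase ends up. Starve a cell and mTORC1 leaves the lysosome. Add rapamycin and it gets stuck there, perhaps crowding out SPG11 and its partners, AP-5 and SPG15. That crowding is still a hypothesis. Your blot cannot see location, so stain for mTOR and LAMP1 too, and look for lysosomes that keep mTOR while losing SPG11.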